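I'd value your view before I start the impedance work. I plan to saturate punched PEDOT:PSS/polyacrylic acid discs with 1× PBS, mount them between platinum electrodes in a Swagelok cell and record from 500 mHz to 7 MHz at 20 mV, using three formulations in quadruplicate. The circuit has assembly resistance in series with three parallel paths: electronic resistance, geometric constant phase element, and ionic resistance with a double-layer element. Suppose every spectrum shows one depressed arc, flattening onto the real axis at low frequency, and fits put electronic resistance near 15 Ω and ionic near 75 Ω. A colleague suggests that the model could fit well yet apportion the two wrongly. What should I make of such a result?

The telling detail is that the spectra flatten onto the real axis at low frequency. A circuit with this many parameters can certainly trade one against another when there is only one arc, so could it have mistaken ionic conduction for electronic?

For that, ions would have to carry a steady current across the platinum. At 20 mV in PBS they essentially just charge the interface, and any faradaic leak should amount to kilohms or more, which is negligible beside 15 Ω. If ions carried most of the current, you would see a capacitive tail climbing as the frequency fell. A flat, low-resistance end means there is a continuous electronic path through the disc.

That also fixes its value. At low frequency both capacitive branches drop out, leaving assembly resistance plus electronic resistance, however the fit handles the rest of the arc. Assembly resistance should be small for metal electrodes, and you can read it from the shorted cell. The ionic figure is softer, because 75 Ω in parallel with 15 Ω gives 12.5 Ω, so it rests on a difference of only 2.5 Ω. I would quote it as approximate, but that uncertainty doesn't move the plateau.

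So I would accept the result: these discs conduct mainly electronically, with a resistance near 15 Ω. Convert that to conductivity using each disc's thickness and area, and compare the formulations across your quadruplicates.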